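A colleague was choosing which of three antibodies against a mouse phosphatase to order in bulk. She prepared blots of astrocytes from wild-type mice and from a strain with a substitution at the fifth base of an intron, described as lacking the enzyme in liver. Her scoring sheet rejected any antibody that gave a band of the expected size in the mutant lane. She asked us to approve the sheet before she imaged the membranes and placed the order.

A blank lane arises when one kind of cell makes too little protein for one assay to detect. This strain retains every coding exon, and its mutation lies outside the two nearly invariant donor bases. Astrocytes may therefore splice some transcripts correctly, or skip an exon in frame, whatever happens in liver. She should expect a band, possibly fainter than in wild type. Her sheet could reject the most sensitive antibody for finding real phosphatase.

Before ordering, she should run wild-type, splice-mutant and validated deletion astrocytes together, on one membrane per antibody, and score specificity against the deletion. A band present in the first two lanes and missing from the third indicates residual protein, and that antibody passes. A band in all three suggests cross-reactivity. To estimate how much enzyme remains, she can normalize each signal to loading and divide the mutant value by the wild-type value.

The strain may yet prove null in astrocytes. Until she has verified that, a band in its lane cannot disqualify an antibody.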